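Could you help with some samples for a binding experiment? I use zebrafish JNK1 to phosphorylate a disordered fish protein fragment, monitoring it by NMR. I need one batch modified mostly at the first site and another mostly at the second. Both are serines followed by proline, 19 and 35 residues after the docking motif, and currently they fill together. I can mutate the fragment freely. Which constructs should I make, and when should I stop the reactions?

Make the site you want delayed a threonine, leave the other as serine, and match their flanking residues. For the second batch, exchange just those acceptors. JNK1 generally favours serine, although unequal flanks can overturn that preference. Respacing is unlikely to help, because distance has little influence about 13 to 43 residues downstream. Keep both sites on that side, as upstream sites barely react.

Assign the signals using single alanine mutants, then fit each site's occupancy to p(t) = 1 − exp(−kt). Calculate r = k_fast/k_slow separately for each construct. Stop at 2.3/k_fast, when the leading site is 90% modified. The other will be at 1 − 0.1^(1/r), which means 68% for r = 2 and 21% for r = 10, so decide whether that mixture suits your binding assay. Check also that the mutations themselves preserve binding.

The support comes mostly from c-JUN, and experience elsewhere is mixed. Run a pilot with your fish enzyme to see whether the order really flips. If it does not, transfer the faster acceptor together with its flanks.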